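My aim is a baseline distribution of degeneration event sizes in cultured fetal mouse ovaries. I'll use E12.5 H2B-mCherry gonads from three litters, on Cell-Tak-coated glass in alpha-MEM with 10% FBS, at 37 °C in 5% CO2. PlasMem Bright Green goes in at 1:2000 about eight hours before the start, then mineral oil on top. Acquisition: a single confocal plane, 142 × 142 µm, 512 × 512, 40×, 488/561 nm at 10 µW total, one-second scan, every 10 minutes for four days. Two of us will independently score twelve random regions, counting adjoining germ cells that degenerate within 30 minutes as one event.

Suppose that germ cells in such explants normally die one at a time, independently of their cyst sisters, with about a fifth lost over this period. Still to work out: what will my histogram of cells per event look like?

Under independent death, a multicellular event requires neighbours to die close together by chance. A fifth lost over 96 hours corresponds to about 0.002 deaths per cell per hour. A window of 30 minutes on either side of a death spans one hour, so with roughly three to six adjoining germ cells in the plane, the chance of a coincident neighbour is around 1%. Even if deaths were concentrated into one day, it would rise to only a few percent.

Repeated illumination could alter this by injuring whole cysts, whose cells share cytoplasm. However, 10 µW for one second delivers 10 µJ over about 0.0002 cm², or 0.05 J/cm² per frame. The 576 or so frames total roughly 29 J/cm², spread across four days with ten-minute recovery intervals. This is gentle confocal imaging. To reshape the histogram, it would have to kill clusters at a rate approaching that of natural deaths, which is unlikely at this dose.

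A single plane also misses neighbours above and below it, and cells can drift out of focus. The former can only reduce apparent event size, while the latter should not create false clusters if degeneration is scored by nuclear condensation or fragmentation.

The histogram should therefore be dominated by a bar at one cell per event, probably holding more than 95% of events, with an occasional pair and almost nothing at three or more. Assuming roughly 50 germ cells per region, twelve regions would yield about 120 events, of which perhaps zero to three would be pairs.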